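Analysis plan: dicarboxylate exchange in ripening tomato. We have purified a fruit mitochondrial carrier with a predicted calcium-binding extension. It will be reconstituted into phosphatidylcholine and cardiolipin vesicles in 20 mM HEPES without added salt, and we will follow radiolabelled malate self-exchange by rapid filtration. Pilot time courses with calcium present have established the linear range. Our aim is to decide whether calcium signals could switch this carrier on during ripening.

Uptake into a vesicle depends on the membrane as well as the carrier, and anionic lipids draw counter-charges from divalent cations. At low salt, chelation alone can abolish uptake, so restoring calcium can make an unregulated carrier appear regulated. We will therefore hold free Mg²⁺ at about 1.5 mM in both arms and test a sensor-free construct alongside the wild type.

**Preparation**

1. We will treat buffers with Chelex at 3 g/L before adding magnesium, and measure residual calcium by ICP-MS if available.
2. Protein will be stripped for 30 minutes in 50 mM EGTA plus 50 mM EDTA, then desalted into 5 mM EGTA without EDTA, which would sequester magnesium.
3. Vesicles will be formed with 5 mM EGTA and about 3 mM ultrapure MgCl₂. Gel-filtration and wash buffers will also contain magnesium.

**Comparison**

4. Both arms will use 20 mM HEPES at pH 7.4 with 5 mM EGTA. Without calcium, total Mg = free + total EGTA × free/(Kd + free), using the apparent Kd for our pH, temperature and ionic strength.
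5. The calcium arm will receive about 6 mM CaCl₂, leaving 1 mM free, and its pH will be readjusted. Its EGTA is saturated, so about 1.5 mM total magnesium suffices.

**Controls and decision**

6. The transport domain alone will run in both arms. Similar stimulation would place the effect outside the sensor. If it is inactive without calcium, we will titrate magnesium until uptake plateaus.
7. We will also test a folded mutant with alanines replacing the calcium-coordinating residues. Full activity would argue against magnesium or trace calcium activating that site.
8. Initial rates will be divided by moles of incorporated protein. We will report regulation only if the wild type responds and neither control does.

Membrane destabilisation is an inference from work on one carrier, so any statement about that mechanism will require a leakage assay.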